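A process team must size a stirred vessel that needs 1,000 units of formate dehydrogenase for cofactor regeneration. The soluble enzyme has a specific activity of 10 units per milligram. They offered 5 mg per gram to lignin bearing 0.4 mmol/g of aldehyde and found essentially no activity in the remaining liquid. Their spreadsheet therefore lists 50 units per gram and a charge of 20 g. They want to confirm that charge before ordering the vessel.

The required mass follows from tracing what happens to the enzyme. Let P be the protein offered per gram and s its free specific activity. The fraction leaving solution is

Y = (offered activity − supernatant activity) / offered activity.

Once attached, that protein works at a fraction of its former rate:

R = bound specific activity / s.

The solid thus delivers A = P × s × Y × R units per gram, and the vessel needs m = 1,000 / A grams. Here m = 20 / R. The spreadsheet has set R to one, although the liquid contains no information about it. If R were 0.1, the charge would be 200 g, and if it were 0.01, the charge would be 2 kg.

Now consider what controls R. Protein attaches both to aldehydes and to lignin's hydrophobic backbone. With fewer aldehydes, adsorption keeps Y near one, while greater backbone contact probably inactivates more enzyme. R can therefore collapse on the very carrier that seems mildest. This leads to four steps.

First, prepare lignin at about 1.5 mmol/g and compare it with the present material at identical loading and contact time. Measure A directly on each washed solid. The density trend has little evidence behind it, so no improvement factor can be assumed.

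Second, isolate the adsorption route by treating some carrier with sodium borohydride, washing it and then offering enzyme. Continued binding shows that aldehydes are unnecessary for capture.

Third, if that binding is strong and R remains poor, cover the backbone. Give aldehyde lignin an overnight treatment with 10 mg/mL polyethyleneimine at pH 10, followed by borohydride and washing. Load enzyme for one hour in 10 mM phosphate, pH 8.

Fourth, measure A for the best solid through repeated runs in the process mixture, and insert the sustained value into m = 1,000 / A. Expect at least several times the planned charge. If that mass is impractical, change carriers before ordering.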